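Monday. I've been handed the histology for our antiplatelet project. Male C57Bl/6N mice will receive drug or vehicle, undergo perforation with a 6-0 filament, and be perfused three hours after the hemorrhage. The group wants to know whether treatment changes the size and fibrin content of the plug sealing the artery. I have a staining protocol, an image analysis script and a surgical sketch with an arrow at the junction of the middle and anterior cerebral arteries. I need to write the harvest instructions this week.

I should collect the whole intracranial internal carotid from the carotid canal onward, and measure a plug only where I can see the breach it seals. In C57Bl/6 mice, the filament usually appears to leave the artery proximally, short of the sketch's arrow. The vessel turns sharply just inside the skull, and stiff nylon probably goes straight through. Sampling only the junction could lose most of the tears and leave me comparing pooled blood on intact arteries.

First I'll map exits in freshly euthanized pilots, using our mice and filament. I'll advance about 2 mm beyond resistance and leave the filament in, since the empty hole is hard to find. Resistance won't tell me I've reached the bifurcation. It may come from the bend or never occur.

Next I'll open the skull laterally from the foramen magnum, remove the calvarium, and press gently on the cerebellum to ease the brain off the base. I'll follow the filament from the canal, record its exit, and cut it before removing the brain.

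For the treated and vehicle animals, the critical cut is flush with the canal's inner opening, under direct vision, because the tear may be very close. Sites vary, so my distal cuts will go beyond the bifurcation, keeping a middle cerebral stump and the proximal anterior cerebral artery.

I'll section from the proximal end and require intact vessel on both sides of the breach. If the breach is missing or meets the cut edge, I'll examine the stump, so the skull bases must be saved. If that keeps happening, I'll consider decalcifying bone and artery together.

These landmarks rest on limited observations, mainly in dead young females, and haven't been validated histologically. The bend is an unproven explanation, and whether site affects outcome is unknown. I'll record each location and map again if we change strain or filament.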